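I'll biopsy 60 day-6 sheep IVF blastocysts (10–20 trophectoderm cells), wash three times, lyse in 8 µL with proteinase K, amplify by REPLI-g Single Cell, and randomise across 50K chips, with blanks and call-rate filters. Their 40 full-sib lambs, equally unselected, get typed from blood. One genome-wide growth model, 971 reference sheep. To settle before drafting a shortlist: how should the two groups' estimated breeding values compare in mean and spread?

Let's start with the inheritance. Both groups are unselected draws from the same parents, scored with the same marker effects. With similar family proportions, we expect the same parental average and Mendelian scatter, and the modest reference population shrinks both sets of predictions equally.

Now suppose our shortlist proves wrong despite clean blanks and good call rates. Working backwards, we reach amplification: if one allele drops out, a heterozygote can be confidently called homozygous. A blank cannot see that. Either allele can be lost, regardless of its effect on growth, so we would get extra spread with little shift in the mean.

How much would we get? Each error moves the dosage by one, whereas each heterozygous parent contributes a segregation variance of a quarter. Roughly, independent dropout at 2% of heterozygous sites adds 4% to the within-family variance, or 2% to the standard deviation. We would need dropout around 20% to widen the spread by a fifth. That can happen with a single cell or a degraded biopsy, but we start with 10–20 copies of each allele. A few percent or less is likelier, and badly amplified samples usually lose call rate too.

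So we should expect about the same mean and spread in embryos and lambs. With 60 and 40 individuals, the difference in means has a standard error of about 0.2 standard deviations, so small gaps are unremarkable. We can shortlist the samples that pass the filters on one common scale.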